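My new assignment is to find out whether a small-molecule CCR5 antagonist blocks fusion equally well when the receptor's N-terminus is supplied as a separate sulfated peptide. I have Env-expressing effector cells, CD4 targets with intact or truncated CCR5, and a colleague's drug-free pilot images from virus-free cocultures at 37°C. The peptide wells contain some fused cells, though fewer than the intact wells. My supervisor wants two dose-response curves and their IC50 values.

Each curve will be normalized to its drug-free signal, so I need to get that signal right first. Direct coculture can understate peptide rescue severalfold, leaving little range for fitting inhibition. The peptide binds fast, but the truncated receptor then seems to need hours to engage, and Env probably decays at 37°C before it finishes. What matters most is giving that step time with peptide already bound. A peptide-free wait followed by a late addition will not do it.

1. I will find the warmest temperature that prevents fusion for each target, testing truncated CCR5 with peptide. I expect about 27°C for it and 18°C for intact CCR5. Putting both at 18°C would look tidy but would handicap the truncated receptor.
2. I will pretreat targets with antagonist or vehicle, then add 200 μM peptide to the rescue wells as the effectors go in.
3. Each plate will spend two hours at its own arrest temperature.
4. Just before warming, control wells will get saturating gp41 fusion inhibitor. Appreciable dye mixing there would suggest that my hold was too warm.
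5. I will shift to 37°C for two hours, keeping peptide and drug in, and image.
6. I will take F as fused cells divided by fused cells plus unfused targets touching an effector. Drug-free percent rescue is 100 × [F(truncated with peptide) − F(truncated alone)] / F(intact).
7. For the curves, I will express peptide-dependent fusion and intact fusion as fractions of their respective vehicle values and fit each IC50.

The timing is supported by only one wild-type Env, and ours may gain less if it already uses peptide well. Before the titration, I will compare direct coculture, late peptide, and several hold lengths to locate the plateau. I will also match or report coreceptor density, since a twofold difference can strongly alter assembly. My IC50 values will apply to these favorable schedules, and I will not present them as body-temperature potencies.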